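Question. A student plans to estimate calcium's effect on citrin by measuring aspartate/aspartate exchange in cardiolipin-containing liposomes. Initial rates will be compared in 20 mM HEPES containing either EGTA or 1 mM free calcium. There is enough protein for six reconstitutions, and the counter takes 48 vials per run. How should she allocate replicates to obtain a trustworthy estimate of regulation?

Model answer. Membrane potential often complicates work on this carrier, but exchanging aspartate for itself moves no net charge.

The weakness is that one arm contains a substance and the other has nothing in its place. The difference then includes everything that any comparable substance would do, and replication only makes that mixture more precise. Bacterial geneticists face this when the sugar that induces a restored gene can itself rescue the mutant. They need an empty-vector strain, with and without sugar, to separate the two.

Here calcium both binds the protein and supplies counter-charges to the lipids. Six reconstitutions could agree closely on a large activation that has nothing to do with the sensor.

In low salt, removing divalent cations can eliminate uptake, probably through membrane destabilisation, so restoring calcium looks like regulation. She should first change the buffers, forming all liposomes with 5 mM EGTA and about 3 mM MgCl₂, and maintaining about 1.5 mM free magnesium in both assay arms. She could then devote three reconstitutions to full-length citrin and three to its transport domain alone, splitting each between the arms. Rates should be normalised to incorporated protein, with each reconstitution counted as one replicate. Stimulation shared by both constructs is not evidence for the sensor.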